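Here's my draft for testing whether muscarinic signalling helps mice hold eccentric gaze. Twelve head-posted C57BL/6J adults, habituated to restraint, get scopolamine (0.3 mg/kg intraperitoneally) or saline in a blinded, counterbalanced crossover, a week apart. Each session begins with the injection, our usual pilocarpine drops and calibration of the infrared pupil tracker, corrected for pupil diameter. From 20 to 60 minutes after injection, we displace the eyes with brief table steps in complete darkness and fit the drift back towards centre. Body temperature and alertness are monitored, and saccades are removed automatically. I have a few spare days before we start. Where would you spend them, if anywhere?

The tracker registers the position of a pupil's outline in an infrared image. The experiment needs that to represent eye rotation, and the drift in rotation to represent the gaze-holding circuit. The later links are well protected. Darkness removes visual stabilisation, saccades are excluded, temperature and alertness are monitored, and a counterbalanced week between sessions makes carryover unlikely.

The first link requires a pupil whose edge remains visible. In complete darkness a mouse's pupil dilates so widely that the lids can obscure it, which is the usual reason for applying pilocarpine. But pilocarpine constricts the pupil through muscarinic receptors on the iris sphincter, and scopolamine blocks those receptors. Given intraperitoneally, it reaches the eye as well as the brain. The drops are therefore being assumed to work in the presence of their own antagonist.

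A high local concentration of pilocarpine might compete successfully, so failure is not certain, but the risk falls entirely on the drug sessions. Diameter correction handles shifts of the pupil centre within the calibrated range. It cannot recover a hidden edge, and calibration soon after injection may precede most of the dilation. Clipping would also tend to worsen at eccentric positions, distorting exactly the drift being fitted. A visibly larger pupil would unblind the operator too.

The obvious repairs are poor. Dim light restores visual feedback, physostigmine depends on the same blocked receptors, and extra pilocarpine increases systemic exposure to an agonist of the system under test.

The spare days should go to a pilot in two or three mice outside the cohort, given scopolamine and the usual drops and recorded in darkness through 60 minutes, with the same table steps. If the whole pupil edge stays visible at the extreme positions and its diameter remains within the calibrated range, the draft can proceed. If not, both arms should switch to a pupil-independent measure, such as a tracked ocular marker or a magnet and sensor, with pilocarpine omitted and the start delayed accordingly.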